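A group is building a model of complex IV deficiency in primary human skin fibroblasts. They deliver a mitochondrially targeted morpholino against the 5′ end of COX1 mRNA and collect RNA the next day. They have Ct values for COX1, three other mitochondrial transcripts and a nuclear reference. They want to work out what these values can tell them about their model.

At steady state, RNA abundance equals production rate divided by the decay constant. Lacking cleavage activity guarantees neither stays fixed, and in cultured human cells this morpholino can rapidly, strongly deplete COX1 mRNA. Isolated mitochondria show no loss. Nor does internal-site binding cause any, suggesting impaired translation is responsible. Yet ribosome inhibitors inexplicably lower, raise or spare this transcript in different labs.

Abundance therefore needs checking for every target and cell type. Calculate 2^(−ΔΔCt) against nuclear and untargeted mitochondrial references; selective loss appears with both. Establish silencing independently by labeling new proteins under emetine.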